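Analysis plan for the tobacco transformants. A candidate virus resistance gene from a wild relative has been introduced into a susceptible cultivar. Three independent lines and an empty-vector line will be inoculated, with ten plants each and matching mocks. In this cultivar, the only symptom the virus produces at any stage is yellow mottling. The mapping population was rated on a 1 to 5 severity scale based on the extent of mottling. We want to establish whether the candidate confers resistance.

We will retain the mapping scale. A severity grade can conceal resistance when it merges several symptoms, because one that persists masks another that improves. Here mottling is the sole symptom and is all the scale measures, so partial relief will register directly. Plants will be rated blind against their mocks, and each line compared with the empty-vector line by a Mann–Whitney test with Holm correction. We will conclude resistance if independent lines reproducibly show lower grades and less virus by quantitative PCR, whether or not they match the donor.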